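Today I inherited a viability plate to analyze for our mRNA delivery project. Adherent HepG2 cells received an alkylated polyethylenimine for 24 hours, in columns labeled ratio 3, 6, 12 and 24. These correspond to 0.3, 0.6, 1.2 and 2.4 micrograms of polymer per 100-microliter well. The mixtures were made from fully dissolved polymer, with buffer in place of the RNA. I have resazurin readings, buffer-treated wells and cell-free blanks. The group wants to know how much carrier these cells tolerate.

Readings like these arise because living cells reduce resazurin to a fluorescent product. Polycations damage membranes, so increasing their concentration generally leaves fewer active cells and less signal.

The ratio labels make me pause. When a lipid-modified polycation is mixed with RNA, a low ratio can aggregate despite nearly complete encapsulation and a zeta potential above +40 mV. Those aggregates probably settle onto the cells, giving more expression and more toxicity than preparations with much more polymer. For such a plate I would want diameters before predicting viability, and I would remake any aggregating ratio near pH 5.4 at the same composition.

But these wells received dissolved polymer and no RNA. There are no polymer-RNA complexes to aggregate, and the labels simply stand for doses. An ordinary dose-response analysis is right, so I will proceed as follows.

1. I will convert the labels to concentrations, which are 3, 6, 12 and 24 micrograms per milliliter.
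2. I will check that the controls lie within the assay's linear range and look for edge effects or recorded pipetting errors.
3. For each well, I will calculate percent viability as 100 × (reading − mean blank)/(mean buffer control − mean blank).
4. I will plot every well, with the mean at each dose, against log concentration. Four doses are too few for a dependable four-parameter curve, so I will report the observed values.
5. I will identify the highest tested concentration up to which viability stays above a cutoff fixed beforehand, here 80%. Since this is one plate, I will ask for repeats on separate days before we rely on it.

My report will describe this as the tolerated concentration of free polymer over 24 hours, judged by metabolic activity. It makes no claim about RNA-loaded particles, and it needs no sizing series or pH comparison.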